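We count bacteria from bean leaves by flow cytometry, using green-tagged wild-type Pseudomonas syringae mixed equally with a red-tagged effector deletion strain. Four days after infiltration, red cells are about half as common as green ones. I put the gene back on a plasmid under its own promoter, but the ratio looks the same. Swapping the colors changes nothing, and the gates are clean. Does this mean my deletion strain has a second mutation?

You can't tell yet. Plasmid rescue of a small defect can appear long after the defect itself, even with the native promoter. It may be absent during rapid growth, absent or partial as growth levels off, and apparently complete only late in the plateau.

Repeat with harvests in all three phases, chosen from a wild-type growth curve. For bean at 5 × 10⁴ CFU/ml, try days 4, 7 and 14, declaring the last your primary endpoint. Compete the mutant and complemented strain separately against wild type at 1:1, with at least three replicates per harvest in each of three experiments.

Calculate the competitive index, CI = (red/green in leaf) ÷ (red/green in inoculum), and analyze log CI with confidence intervals. Full rescue is supported when the complemented CI exceeds the mutant's and is indistinguishable from 1 while the mutant remains attenuated. Include an empty-vector control, and plate samples to check viability and plasmid retention.

Evidence for this delay is narrow, so let your own time course establish the timing.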